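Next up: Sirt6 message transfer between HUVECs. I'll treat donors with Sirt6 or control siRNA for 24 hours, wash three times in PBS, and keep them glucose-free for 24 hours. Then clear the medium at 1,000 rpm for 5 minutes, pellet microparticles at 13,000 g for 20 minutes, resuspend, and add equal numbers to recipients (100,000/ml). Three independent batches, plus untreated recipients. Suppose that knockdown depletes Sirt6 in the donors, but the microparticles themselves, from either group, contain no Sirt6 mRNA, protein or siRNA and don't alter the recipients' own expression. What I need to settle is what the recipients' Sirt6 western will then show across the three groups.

The recipients' Sirt6 band could change in three ways: they could receive the protein, receive mRNA and translate it, or alter their own expression, for example after receiving siRNA. Under the stated assumptions, the microparticles do none of these things. Knockdown lowers Sirt6 in the donors, but nothing in the particles carries that difference across.

That leaves material travelling alongside them. Glucose starvation will kill some donors, so could released Sirt6 protein end up in the pellet and make the recipients of control particles look higher? It would have to sediment, enter or stick to the recipients, and be plentiful enough to show above their own Sirt6. A soluble protein of roughly 40 kDa does not pellet at 13,000 g in 20 minutes, so it leaves with the supernatant. Sirt6 is mostly nuclear and bound to chromatin, and the clearing spin removes whole dead cells and much of the large debris. A trace might persist in residual liquid or small fragments, but it would then be diluted into the recipient medium, taken up inefficiently, and measured against the endogenous protein of an entire monolayer. That is far too little to shift a western band.

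Leftover transfection complexes are similarly unlikely to matter after three washes, a medium change and pelleting. Adding equal particle numbers also keeps the two treated groups matched for dose.

I'll normalize each lane to its loading control and express it relative to the untreated recipients within each batch. The western should show the normal endogenous Sirt6 band at about the same intensity in all three groups: untreated recipients, those given control-siRNA microparticles and those given Sirt6-siRNA microparticles. Both treated groups should come out near 1.0, with only ordinary blot-to-blot scatter across the three batches.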